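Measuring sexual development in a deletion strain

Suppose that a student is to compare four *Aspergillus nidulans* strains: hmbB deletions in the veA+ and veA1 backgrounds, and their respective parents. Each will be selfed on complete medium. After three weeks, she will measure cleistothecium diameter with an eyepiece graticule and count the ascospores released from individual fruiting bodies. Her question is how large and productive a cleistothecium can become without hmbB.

Such measurements come from whichever fruiting bodies a plate allows to develop, so they reflect culture conditions as well as genotype. Wild type fruits with or without tape. In either veA background, however, hmbB deletions produce only barren or small, spore-poor cleistothecia on taped or ordinary unsealed plates. Attainable diameter can be understated about twofold, and spore content tenfold or more, depending on age.

The remedy is deep agar left unsealed. Dispense 40–45 mL of complete medium into each 9 cm dish, allow the colonies free margins, and incubate with untaped lids at 37 °C in the dark. A few mutant cleistothecia reach normal size at the perimeter. Search there, and tabulate them separately from the miniatures. Whether depth acts through oxygen restriction or through water and nutrient supply remains unresolved.

Normal size does not imply normal fertility, as viability stays low. Measure it by plating thousands of counted ascospores, pooled if necessary, and state agar volume, closure, age and sampling position. For this comparison, all four strains should be grown on deep, unsealed plates.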